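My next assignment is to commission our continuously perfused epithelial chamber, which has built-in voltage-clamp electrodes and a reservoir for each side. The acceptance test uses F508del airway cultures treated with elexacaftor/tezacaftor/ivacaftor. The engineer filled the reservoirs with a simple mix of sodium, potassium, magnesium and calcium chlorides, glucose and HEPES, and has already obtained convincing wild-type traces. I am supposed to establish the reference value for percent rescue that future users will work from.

Those wild-type traces show that the hardware works, but they cannot validate the perfusate. It contains no phosphate, an omission that lowers corrector-rescued F508del current without noticeably affecting normal CFTR. I would probably be handing everyone a reference value that is too low.

I'll refill both reservoirs with solution containing 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄, in place of 4.9 mM KCl. Calcium goes in from a separate stock, followed by adjustment to pH 7.4 at 37°C and a precipitate check. The apical line must still carry sodium for phosphate to work, so amiloride will deal with sodium channel current.

Triple-treated cells conduct before forskolin, so I'll define I by CFTRinh-172 block. The reference will be 100 × I(treated)/I(wild-type), accompanied by vehicle, all in this perfusate.

Since the effect has little independent confirmation, I'll also switch a treated culture from phosphate-free to phosphate-containing apical flow, matched for potassium, chloride and pH. After ten minutes, I'll compare its inhibitor-sensitive current with that of an unswitched sister culture.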